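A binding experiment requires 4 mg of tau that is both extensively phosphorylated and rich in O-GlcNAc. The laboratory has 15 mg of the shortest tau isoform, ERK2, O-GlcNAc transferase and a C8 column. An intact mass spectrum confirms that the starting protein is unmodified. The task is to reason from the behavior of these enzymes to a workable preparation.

Glycosylate, enrich on C8, recycle the poor fractions, and phosphorylate last. Incomplete transfer produces molecules with different sugar counts, each sugar shifting retention slightly. Without phosphate, those shifts sort the molecules, so mass gain divided by 203 Da should vary across the peak; confirm this for your isoform. Phosphorylation superimposes many phosphoforms, probably burying the shifts, and detectable enrichment disappears. Kinase treatment first therefore leaves you with crude occupancy multiplied by only about 1.4. Kinase treatment last permits two rounds of selection and sacrifices almost no phosphate, since ERK2 largely tolerates the sugar.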